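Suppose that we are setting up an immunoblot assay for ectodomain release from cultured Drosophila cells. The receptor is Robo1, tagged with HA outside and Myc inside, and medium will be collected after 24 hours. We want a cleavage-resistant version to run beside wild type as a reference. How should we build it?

The established design replaces the fibronectin type III domains with the first such domains of Frazzled. Borrowed variants can mislead when moved to a protein in which the replaced parts have different duties. In Robo3, this exchange leaves cleavage intact in cultured cells and eliminates detectable binding to RPTP69d, a partner that promotes surface presentation. Any resulting defect might be wrongly charged to shedding.

Our receptor, though, is Robo1, the very protein that the swap is known to make uncleavable, and cleavage is all that we will measure. Nothing is being extrapolated to a relative.

Build the standard Robo1–Frazzled chimera with its original boundaries. Express it at a level similar to wild type, and blot lysates and medium side by side.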